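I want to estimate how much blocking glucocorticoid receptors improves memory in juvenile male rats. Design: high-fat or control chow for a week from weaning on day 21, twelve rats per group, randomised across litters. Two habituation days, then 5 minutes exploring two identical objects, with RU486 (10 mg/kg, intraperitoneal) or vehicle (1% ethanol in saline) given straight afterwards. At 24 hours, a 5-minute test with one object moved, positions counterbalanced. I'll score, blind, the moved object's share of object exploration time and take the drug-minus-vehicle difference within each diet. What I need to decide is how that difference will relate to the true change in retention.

The drug-minus-vehicle difference should track the true change in retention within each diet, with no appreciable bias expected in either direction. A positive difference means better memory for location, expressed in points of exploration share, where 50% is chance.

Because the injection follows training, the drug cannot affect how the rats explore or encode the objects. It acts during consolidation, which is the process of interest.

Could RU486 instead change movement or anxiety at the test? It would have to be still acting a day later, and to shift the choice between two identical objects. Its half-life in rats is roughly a few hours at most, so little of a single 10 mg/kg dose should remain at 24 hours. The score is also a proportion: a rat that explores for 20 seconds and one that explores for 40 both score 65% if they divide their time in the same way. Habituation reduces wariness of the arena, counterbalancing evens out any preference for a sheltered position, and vehicle rats have the same injection. A carry-over large enough to pass for memory is therefore unlikely.

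Report each diet's difference with its confidence interval, since twelve rats per group will leave some sampling error. For example, 65% with RU486 against 52% with vehicle is a 13-point improvement, from near chance to clear retention. Use the diet-by-drug interaction to test whether the benefit differs between diets.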